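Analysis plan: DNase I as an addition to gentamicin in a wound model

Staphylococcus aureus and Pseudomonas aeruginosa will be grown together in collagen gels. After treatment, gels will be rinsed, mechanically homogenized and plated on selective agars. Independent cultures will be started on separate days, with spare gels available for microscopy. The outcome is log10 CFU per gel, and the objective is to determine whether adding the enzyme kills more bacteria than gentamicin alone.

Colonies grow from whatever particles remain after homogenization, whether lone cells or aggregates. The count therefore equals viable cells divided by mean viable cells per particle. DNase may shrink staphylococcal aggregates and raise the count per survivor, so a direct two-arm comparison could miss real killing. Its confidence interval would bound only the CFU difference.

Design. Each run will include vehicle (V), enzyme (E), gentamicin (A) and combination (C). Each species will be analyzed separately, with counts from gels, treatment fluids and rinses.

Enzyme effect. We will estimate E − V using mean log10 counts. An increase will suggest dispersal without excluding growth or reduced competition. A null result will not rule dispersal out.

Interaction. We will report (C − A) − (E − V) with a 95% confidence interval. A negative estimate will support enhancement only under the assumption of similar count inflation with and without gentamicin.

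Imaging. Cluster areas and single cells will be measured in upper, central and lower planes. TOTO-1 staining, with SYTO 60 for cells, will test for loss of extracellular DNA.

Decisive recovery check. Plated homogenates will be examined microscopically. If aggregation differs, samples from every arm will be washed free of gentamicin and halved, with one half mildly sonicated. The chosen exposure must bring counts to a plateau, spare a dispersed control culture and equalize particle sizes. Because neither this procedure nor the interaction adjustment is established, we will validate them in these gels, including checking whether they agree.

Interpretation. Equal counts with comparable dispersion will be reported as no detectable additional killing. If dispersion cannot be matched, a tie will be described as unchanged recoverable CFU, with masking possible but unproven. A reduction in total counts despite dispersal will be treated as probably conservative.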